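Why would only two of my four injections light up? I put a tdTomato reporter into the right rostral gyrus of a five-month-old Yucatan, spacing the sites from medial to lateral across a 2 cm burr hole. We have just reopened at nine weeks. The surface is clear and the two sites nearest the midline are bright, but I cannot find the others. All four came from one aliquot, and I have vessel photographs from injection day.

Look under the lateral rim. Follow the photographed vessels toward the missing sites, extend the hole on that side, resecure any covering disk, and check fluorescence again. A young pig's skull remodels enough in nine weeks to hide lateral cortex while medial cortex stays exposed, so you cannot yet call these failed injections.

Next time, inject in the medial half, spacing sites front to back and avoiding the sagittal sinus and its veins. The shift has only been described qualitatively, so measure each site's distance from the rim at both surgeries.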